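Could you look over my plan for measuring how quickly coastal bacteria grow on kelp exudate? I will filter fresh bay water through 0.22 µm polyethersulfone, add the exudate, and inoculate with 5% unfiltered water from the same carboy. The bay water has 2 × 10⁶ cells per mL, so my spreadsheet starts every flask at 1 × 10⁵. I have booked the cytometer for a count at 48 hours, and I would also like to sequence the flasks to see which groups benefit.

Fresh 0.22 µm filtrate of coastal water commonly retains about a tenth of its prokaryotes, so your medium will probably supply more cells than your inoculum.

Plan with N₀ = N × [D + (1 − D) × f], where N is the bay count, D is 0.05 and f is the fraction passing. Taking f = 0.12 gives about 3.3 × 10⁵ cells per mL. Your spreadsheet value would overstate growth by roughly 0.6 per day.

That default has a narrow basis and depends on membrane material, so divide your own filtrate count by the bay count, with a threshold that captures dim cells. Most importantly, count every flask at time zero and calculate growth as ln(Nₜ/N₀)/t. Do not subtract the filtrate as a blank.

Incubate uninoculated filtrate too, with and without exudate, because these cells can grow. Finally, sequence the starting mixtures, collected on 0.1 µm filters. Filtrate is enriched in small cells such as Pelagibacterales, and comparison with bay water alone could credit that enrichment to the kelp.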